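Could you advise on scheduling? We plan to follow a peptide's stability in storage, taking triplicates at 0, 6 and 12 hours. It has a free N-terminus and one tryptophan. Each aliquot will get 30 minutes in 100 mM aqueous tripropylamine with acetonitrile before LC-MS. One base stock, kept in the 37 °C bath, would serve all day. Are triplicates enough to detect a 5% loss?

Before choosing a number, consider that every aliquot passes through a treatment that you assume leaves it unchanged. If preparation itself alters molecules, the starting form reads low, and replicates faithfully repeat the error. Protein degradation assays can suffer this way when the lysate used to make the protein also phosphorylates it, changing how much later survives.

Your base could be that hidden contributor. If its activity rises during the day, later aliquots will lose more parent peptide, and a stable compound could appear to decay.

Tripropylamine, even newly bought or distilled, can contain propionaldehyde, which adds 40.031 Da to peptide N-termini. Warm, wet stocks can accumulate more over hours. The adduct yield at 100 mM may be small, but you need to measure it.

Make the base solution afresh for each time point, include 8 mM n-propylamine to scavenge aldehyde, and schedule 20 minutes at room temperature before it meets peptide. In a pilot, compare this with untreated base and no base, looking for +40. Once the pretreated samples are free of it, use their scatter to decide whether triplicates can resolve 5%.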